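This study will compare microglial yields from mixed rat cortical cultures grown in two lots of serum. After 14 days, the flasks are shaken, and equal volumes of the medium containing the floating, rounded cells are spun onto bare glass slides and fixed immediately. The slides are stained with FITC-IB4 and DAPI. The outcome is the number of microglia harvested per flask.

A hasty IB4 total would omit ramified microglia if they were lying on an astrocyte layer, where their faint signal can merge with background. Such cultures need Iba1 or CD11b for totals. These slides, however, carry freshly harvested round cells on bare glass, which IB4 labels well, so the ordinary lectin count will be used. We will count nucleated IB4-positive cells in at least ten random fields per coded slide at fixed settings, scale by deposit area and harvest volume, and compare serum lots between sister flasks.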